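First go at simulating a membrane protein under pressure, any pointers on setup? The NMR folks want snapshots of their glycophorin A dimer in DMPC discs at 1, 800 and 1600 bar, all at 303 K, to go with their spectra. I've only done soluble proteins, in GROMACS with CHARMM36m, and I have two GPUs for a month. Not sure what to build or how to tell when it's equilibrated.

I'd build the dimer in a flat DMPC bilayer, which is cheaper and converges faster than a disc. Build the disc only if rim contacts matter. Put PDB 1AFO into CHARMM-GUI Membrane Builder, matching their construct and salt, with about 80 lipids per leaflet and 2 nm of water beyond the protein. Keep CHARMM36m and the supplied equilibration stages.

Use 2 fs steps, semi-isotropic C-rescale coupling with both reference pressures equal, force switching from 1.0 to 1.2 nm and no dispersion correction. Run 200 ns at 1 bar, then raise the pressure in stages. Aim for three replicas of 0.5 to 1 µs per pressure, benchmarking first.

The catch is that pure DMPC melts at 297 K, rising roughly 20 K per kbar, so 1600 bar favours gel. An embedded protein can delay gelation by several hundred bar by disordering nearby lipids, so 800 bar could go either way for your dimer. Ordering can take microseconds, and the force field may misplace the transition. Discs also melt more broadly, so ask for lipid spectra of their loaded discs at each pressure.

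Discard data until area per lipid, thickness, chain order and helix crossing angle stop drifting over 100 ns blocks. Track the two lipid shells nearest the protein separately, since they may stay disordered even in an equilibrated gel. A supercooled fluid can look settled too, so start one replica at each high pressure from a bilayer ordered by cooling. If the starts agree, supply representative cluster snapshots. If not, supply both sets, labelled by phase.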